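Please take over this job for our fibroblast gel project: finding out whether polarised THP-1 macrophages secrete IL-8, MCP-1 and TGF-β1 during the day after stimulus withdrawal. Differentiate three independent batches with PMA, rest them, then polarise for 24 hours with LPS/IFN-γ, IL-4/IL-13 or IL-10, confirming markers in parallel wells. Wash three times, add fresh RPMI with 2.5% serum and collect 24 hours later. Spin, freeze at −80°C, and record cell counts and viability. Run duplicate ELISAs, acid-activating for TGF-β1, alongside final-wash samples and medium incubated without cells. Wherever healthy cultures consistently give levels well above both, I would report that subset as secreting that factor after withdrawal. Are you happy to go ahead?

Picturing the macrophage at the changeover, I see an adherent cell that has spent a day with its stimulus, is rinsed three times and then sits in low-serum medium. Its signalling does not stop at once. Some LPS may remain bound or internalised, existing transcripts continue to be translated, and polarisation may fade over the following hours. That would trouble me if the claim concerned a stable phenotype, but this winding down is part of the day you want to measure.

Earlier PMA exposure, rinsing and the medium change could each encourage IL-8 or MCP-1 release. An unpolarised control would be needed to attribute secretion to polarisation itself. You only propose to say that each subset secretes the factor, which holds whatever prompted it.

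Could the protein be there without being secreted during that day? Chemokines may be abundant after LPS/IFN-γ, but the final wash estimates soluble carryover. Some surface-bound protein could detach later, although I doubt it would consistently give levels well above both controls after three washes. Dying cells could spill their contents, particularly in the inflammatory subset, but you record counts and viability and restrict the conclusion to healthy cultures. A day in 2.5% serum should be tolerable.

TGF-β1 deserves the closest look because serum supplies a latent form that the ELISA can detect after acid activation. The cell-free medium, incubated and assayed alongside, measures that background. Activation means the result is total TGF-β1, which suits a question about secretion. Cells may also take up some of what they release, but this would lower the signal rather than create a false positive.

I am happy to go ahead as planned. I am fairly confident that levels consistently well above both controls in healthy cultures would reflect secretion during the day after withdrawal, with little risk that serum, carryover or cell death explains them.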